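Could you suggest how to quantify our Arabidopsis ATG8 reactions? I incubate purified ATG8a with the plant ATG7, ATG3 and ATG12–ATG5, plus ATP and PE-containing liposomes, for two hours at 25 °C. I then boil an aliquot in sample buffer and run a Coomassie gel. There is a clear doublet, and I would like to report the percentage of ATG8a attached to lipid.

Your lower band may overstate lipidation, because ATG7 and ATP also make soluble AMPylated protein. With LC3B, this can co-migrate with the conjugate. For ATG8a, that needs checking.

Repeat the reaction alongside one lacking ATG3. Omitting ATP would remove both species and hide the problem. Before adding sample buffer, pellet the liposomes at about 180,000 × g for 30 minutes. Run equal proportions of pellet and supernatant. Report 100 × lower pellet band / all ATG8a in both fractions. An ATP-dependent lower band in the no-ATG3 supernatant points to the intermediate.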